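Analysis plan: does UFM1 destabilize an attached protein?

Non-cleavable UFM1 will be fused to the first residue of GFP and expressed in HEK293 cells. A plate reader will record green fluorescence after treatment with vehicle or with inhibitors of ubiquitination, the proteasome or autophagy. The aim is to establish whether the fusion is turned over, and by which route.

The modifier meets GFP with no intervening residues. With the related modifier NEDD8, that arrangement gives severalfold too little fluorescence in mouse EL4 cells and conceals accumulation. Whether UFM1 does this in HEK293 is unknown, so calibration will precede interpretation.

We will also build a version with a SIINFEKL spacer. For NEDD8 in EL4, it strengthens the fluorescence response to MLN7243 while leaving degradation fast, which makes it worth trying here.

Both fusions and an established fluorescent, ubiquitination-dependent unstable GFP will receive 10 µM MLN7243 or DMSO for 3 h. Each sample will be read, then lysed for a linear-range GFP blot, with both signals normalized to cell number. We will divide the increase in fluorescence by the increase in intact protein.

Plate readings will be accepted for a fusion that accumulates intact with a ratio near the control's. A severalfold shortfall or predominant cleavage will trigger junction redesign. In those cases, or if nothing accumulates, band intensity will be the primary outcome. Every inhibitor that leaves fluorescence unchanged will be scored by blot.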